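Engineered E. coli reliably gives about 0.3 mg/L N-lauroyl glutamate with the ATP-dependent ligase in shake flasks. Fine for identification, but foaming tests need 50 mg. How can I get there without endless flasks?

Buy it or make it chemically, since 50 mg means about 170 litres of culture before purification losses. Sodium lauroyl glutamate is a cheap surfactant, but choose a high-purity grade, as residual laurate alters foaming.

To make it, add lauroyl chloride slowly to 1.2 equivalents of glutamate in cold aqueous acetone, holding pH 10 to 12 with NaOH. Acidify to pH 2, collect the solid and wash with water, then hexane. This readily gives grams.

If it must be enzyme-made, try 100 mL of concentrated lysate at pH 8 with 5 mM laurate, 50 mM glutamate, magnesium and ATP regeneration. About 30% conversion gives 50 mg, but pilot 1 mL first.

Whichever you choose, run the foam tests at fixed pH and salt concentration, because both strongly affect the result.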